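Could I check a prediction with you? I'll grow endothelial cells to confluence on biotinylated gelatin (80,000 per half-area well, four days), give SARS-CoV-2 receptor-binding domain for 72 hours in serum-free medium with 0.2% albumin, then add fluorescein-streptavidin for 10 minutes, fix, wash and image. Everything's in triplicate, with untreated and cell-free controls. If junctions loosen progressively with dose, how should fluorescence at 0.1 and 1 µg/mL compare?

Streptavidin binds wherever it can reach the gelatin, so looser junctions should give more signal at the higher dose. Could dead or detached cells be exposing that gelatin instead? The domain would have to kill or dislodge them, and 1 µg/mL is only roughly 35 nM of a binding fragment with no fusion machinery, so I wouldn't expect that. Any loss from three days without serum is shared by your untreated wells. Missing cells would also leave obvious cell-sized patches in your images, whereas junctional leaks follow cell borders.

So the prediction holds. Fluorescence should be higher at 1 than at 0.1 µg/mL, with both above untreated wells and below the cell-free maximum.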